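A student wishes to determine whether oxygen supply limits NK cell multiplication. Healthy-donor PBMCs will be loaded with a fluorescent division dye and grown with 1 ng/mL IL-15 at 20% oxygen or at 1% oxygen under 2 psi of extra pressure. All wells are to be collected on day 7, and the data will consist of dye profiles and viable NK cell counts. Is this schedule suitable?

The schedule is suitable. Such cultures need a day-3 harvest when the aim is to detect suppressed CD107a and IFN-γ responses to K562, because that suppression is gone within a week. Here the outcome is proliferation, for which seven days allows divisions to accumulate and a single late harvest is appropriate. The student should collect every well on day 7, gate on live CD3-negative, CD56-positive cells, and compare division profiles and cell counts between oxygen levels for each donor.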